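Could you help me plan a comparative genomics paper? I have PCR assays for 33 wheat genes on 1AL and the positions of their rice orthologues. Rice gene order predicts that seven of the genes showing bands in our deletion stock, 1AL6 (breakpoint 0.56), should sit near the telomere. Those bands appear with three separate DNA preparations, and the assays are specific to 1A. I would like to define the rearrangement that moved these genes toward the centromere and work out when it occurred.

Most people would start by comparing gene order in wheat's relatives, but these genes may never have moved. Line 1AL6 retains some markers from the 0.61–1.00 bin, so even repeatable bands cannot establish a proximal location. The evidence is sparse and the mechanism unconfirmed, so test your genes directly.

Run all 33 assays on 1AL1 (0.17) and 1AL3 (0.61), checking that genes lost from 1AL3 are also lost from 1AL1. Any of the seven absent from both are distal, as rice predicts. Pursue a rearrangement only for those present in 1AL3, ideally with linkage support.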